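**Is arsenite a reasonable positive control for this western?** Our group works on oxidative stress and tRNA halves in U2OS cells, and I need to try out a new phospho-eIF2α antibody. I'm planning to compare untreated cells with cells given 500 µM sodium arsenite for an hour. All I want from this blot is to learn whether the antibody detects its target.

Yes. Stressor choice becomes a concern when you attribute tRNA cleavage to oxidation. In U2OS cells, N-acetylcysteine suppresses cutting induced by menadione but not by arsenite, although reports conflict and anyone relying on that should test it locally.

You are only testing an antibody. Arsenite reliably induces eIF2α phosphorylation, and its route to tRNA cleavage has no bearing on antibody recognition. Lyse with phosphatase inhibitors, blot for total eIF2α alongside, and look for a stronger phospho band near 38 kDa. Go ahead with arsenite.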